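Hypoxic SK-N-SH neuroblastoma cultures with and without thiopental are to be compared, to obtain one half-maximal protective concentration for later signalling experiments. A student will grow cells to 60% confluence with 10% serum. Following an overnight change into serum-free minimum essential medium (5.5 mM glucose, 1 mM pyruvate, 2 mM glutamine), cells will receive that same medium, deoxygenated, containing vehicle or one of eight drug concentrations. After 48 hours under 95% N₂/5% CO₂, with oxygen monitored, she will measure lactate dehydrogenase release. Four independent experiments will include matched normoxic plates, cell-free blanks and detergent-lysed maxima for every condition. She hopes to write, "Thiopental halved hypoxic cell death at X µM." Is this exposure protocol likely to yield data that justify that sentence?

For that sentence to hold, hypoxia must kill a substantial share of the cells, LDH must report that death, and thiopental must prevent at least half of it.

The measurement is well covered. Cell-free blanks reveal background from drug and medium, lysed maxima for every condition account for changes in cell number, LDH content or enzyme activity, and normoxic plates expose toxicity from thiopental or serum withdrawal. Monitoring will establish that oxygen is low. However, nothing you describe establishes that low oxygen kills these cells in this medium.

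Neuroblastoma cells can make much of their ATP by glycolysis, and you are giving them fresh glucose. For illustration, 100,000 cells in 0.5 mL would have about 2.75 µmol available. At an assumed 0.2 to 0.5 pmol per cell per hour, they would use 1 to 2.4 µmol in 48 hours. Depending on her volumes, they could finish with fuel to spare.

Might serum withdrawal make them vulnerable anyway? It could, but a night without growth factors also tends to slow proliferation and protein synthesis, lowering ATP demand. The step that looks like an added stress may therefore protect them, though results on this differ between labs. If thiopental works partly by reducing energy demand, starvation could also pre-empt its effect.

The main risk, then, is that hypoxic vehicle wells release barely more LDH than normoxic ones. With 15% release against 10%, for example, she would be fitting eight concentrations within five percentage points, and four repeats would be unlikely to rescue the estimate.

I would not count on this protocol to justify the sentence. She should first run a drug-free pilot at 24, 48 and 72 hours, with and without serum, keeping the matched normoxic plates, maxima and blanks, since serum contributes LDH. She should start the titration only once a condition reproducibly gives roughly 30 to 50 percentage points of excess release, and report X where the curve shows that excess halved.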